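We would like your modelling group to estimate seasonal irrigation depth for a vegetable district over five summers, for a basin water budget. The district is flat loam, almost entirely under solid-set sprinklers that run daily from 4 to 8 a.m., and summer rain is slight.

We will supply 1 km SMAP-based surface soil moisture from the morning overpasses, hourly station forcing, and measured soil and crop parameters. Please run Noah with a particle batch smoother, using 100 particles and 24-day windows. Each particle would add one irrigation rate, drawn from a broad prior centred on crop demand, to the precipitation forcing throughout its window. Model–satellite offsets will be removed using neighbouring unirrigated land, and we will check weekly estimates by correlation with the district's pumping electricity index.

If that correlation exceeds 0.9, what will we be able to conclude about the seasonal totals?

SMAP's morning pass comes at about 6 a.m., halfway through your sprinkler run. The radiometer will therefore see freshly wetted topsoil, dripping leaves and perhaps brief ponding, while each particle spreads its water over all 24 hours. To match that wet surface with a steady drizzle, I would expect the smoother to favour particles that apply too much water, though results on this timing effect differ between groups.

I am less sure of the direction than of the mismatch. Water on the leaves can mask the soil's emission and make the retrieval look drier. Daily watering may also keep the loam so wet that extra water drains with little change at the surface, leaving quite different depths almost indistinguishable. The estimate would then lean heavily on the prior.

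Some other worries fall away. Rain is too slight to be mistaken for much irrigation, flat ground limits runoff, and 100 particles should be adequate for one rate per window. The unirrigated neighbours can remove offsets common to both areas, but they have no sprinklers running at dawn, so they cannot correct this one.

Would the electricity check reveal the problem? I don't think so, because correlation is unchanged if every estimate is doubled or raised by a constant. A fixed daily schedule is likely to produce just such a consistent error, and five summers would repeat it. Pumping also rises with crop demand, on which your prior is centred, so we could exceed 0.9 even if the satellite contributed nothing.

A correlation that high would let you conclude that the estimates follow the weekly rise and fall of pumping. I am confident that it would not establish the seasonal depths, which could be substantially biased, more likely upward.

I would run the smoother with each particle's water applied only from 4 to 8 a.m., comparing model and satellite at the overpass hour. Since that still leaves the wet canopy and weak sensitivity, I would check the totals against metered volumes over a known irrigated area for at least one season before they enter the basin budget.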